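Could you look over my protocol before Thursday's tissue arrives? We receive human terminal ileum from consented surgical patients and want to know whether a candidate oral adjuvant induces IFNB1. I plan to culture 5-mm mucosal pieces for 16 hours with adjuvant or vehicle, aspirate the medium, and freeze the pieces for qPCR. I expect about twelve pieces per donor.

Your readings will come from whatever survives aspiration, yet cultured ileum can release villi that contain all the detectable induction. The frozen pieces could look falsely inactive.

Keep that medium, add cold rinses of tissue and well, and centrifuge it (try 500 × g, five minutes, 4 °C). Lyse the pellet straight away and assay it separately from the tissue. Within donors, match adjuvant and vehicle pieces for Peyer's patches, whose neighboring villi may respond more. I am extrapolating from limited mouse work, so examine your first pellet for villi.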